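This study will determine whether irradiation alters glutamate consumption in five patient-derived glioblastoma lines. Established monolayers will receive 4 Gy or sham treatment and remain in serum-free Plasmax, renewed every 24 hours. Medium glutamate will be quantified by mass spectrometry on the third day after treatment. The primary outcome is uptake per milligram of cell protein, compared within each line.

A next-day endpoint could wrongly suggest that irradiation leaves consumption unchanged. Both arms may exhaust their roughly 100 µM glutamate within 3 hours and lack it for the other 21, so their totals would simply equal the supply. Because evidence across laboratories is mixed, we will verify clearance at 0, 0.5, 1, 2, 3, 6 and 24 hours after feeding. Only the early linear decline, adjusted for cell-free wells, will enter the comparison. Uptake will equal that decline (µM/hour) times volume (mL), divided by protein (mg). Rates from exhausted samples will be reported as lower bounds.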